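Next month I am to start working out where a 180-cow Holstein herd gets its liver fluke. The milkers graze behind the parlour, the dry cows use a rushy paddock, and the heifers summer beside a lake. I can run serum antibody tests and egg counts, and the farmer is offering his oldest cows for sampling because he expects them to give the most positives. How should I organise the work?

He may well be right about the positives, but those cows have been on all three fields. They could still test positive from their lakeside summers, probably through flukes surviving untreated. Neither antibody levels nor egg counts would give me a date, although heavy shedding would hint at reinfection.

I need animals whose status can change. First I'll write out where each age group has grazed and when it was dosed. Before turnout I'll find untreated seronegative cows, including some due to be dry in summer, plus negative heifers. I'll bleed them again about four weeks after housing, so late infections have time to show.

A cow that turns positive shows adult transmission. I can pin that on the parlour field only after excluding the rushy paddock, fresh forage and other exposures. If none turns, adult risk was low that season, though a handful of cows could miss a trickle.

If only heifers convert, I'll try concentrating treatment and grazing changes on them, and keep retesting negative cows. If cows convert too, I'll extend control to them and their fields.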